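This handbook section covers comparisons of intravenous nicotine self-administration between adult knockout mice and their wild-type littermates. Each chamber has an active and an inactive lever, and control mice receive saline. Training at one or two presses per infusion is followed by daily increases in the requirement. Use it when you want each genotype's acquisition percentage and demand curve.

Some adolescent rats take plenty of nicotine yet favor the active lever only during escalation, so removing early failures shapes strain comparisons. This is not established for adult mice. Check it as follows.

1. Before starting, define substantial intake and the escalation scoring window, so outcomes cannot steer either choice. Begin from the saline limit below and adjust for your preparation.
2. Score the latest three consecutive training sessions. Require an average active-to-inactive ratio of 2:1 or more, plus mean infusions above the upper 95% confidence limit of those sessions' saline mean. This identifies early acquirers.
3. Advance them together with high-intake mice failing only the ratio, because a removed mouse cannot reveal later discrimination.
4. Record those reaching 2:1 as late acquirers and use their demand data. Otherwise, your curves describe only early discriminators.
5. Calculate the genotype gap in percentage acquiring with late acquirers as failures, then as passes. If it is unchanged, the rule does not affect this comparison.
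6. Retesting failures can only raise a count, so give neither figure priority. Present both, with intake for all mice.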